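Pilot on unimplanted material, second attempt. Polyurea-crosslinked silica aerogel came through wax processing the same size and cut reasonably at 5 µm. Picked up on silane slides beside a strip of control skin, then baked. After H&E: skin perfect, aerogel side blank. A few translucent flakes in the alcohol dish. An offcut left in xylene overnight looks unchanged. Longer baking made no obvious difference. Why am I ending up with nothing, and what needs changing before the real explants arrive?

Your aerogel is most likely detaching, and those flakes are the sections. Change to glass slides coated with egg albumin. Silane holds skin well, but this aerogel readily lifts from it early in staining, as it does from poly-L-lysine and Superfrost. The intact offcut argues against dissolution, and more baking is unlikely to help.

Follow one slide through each bath with the condenser closed down. This shows when it leaves, and whether any remains unstained. Then try these on spare sections:

- Start with a thin smear of Mayer's egg albumin, which can hold the aerogel through H&E and coverslipping, perhaps by gluing down a slice that barely touches the glass. Stay at 5 µm, dry thoroughly, and stain flat with gentle pipetting. Retention isn't guaranteed, so check after coverslipping. Chrome alum gelatin is another adhesive to try.
- If it still lifts but survives into absolute alcohol, coat it there with 0.5% celloidin, briefly air dry, and harden in 70% alcohol before continuing. The film holds it down.
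- If it leaves earlier, use tape transfer with UV-cured adhesive slides.

The fallback is glycol methacrylate resin, cut at 2 to 3 µm and stained with the resin still in place. Test an offcut for swelling first, and expect more limited immunostaining.

Surrounding tissue may help anchor the real implants, but don't rely on it. Rehearse with aerogel fixed inside a pocket of spare tissue. Keep a stained pilot slide for comparison, since even unimplanted aerogel takes up some stain. When the explants arrive, leave their capsules intact and reserve half of each for resin, because lost aerogel can take the interface cells with it.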